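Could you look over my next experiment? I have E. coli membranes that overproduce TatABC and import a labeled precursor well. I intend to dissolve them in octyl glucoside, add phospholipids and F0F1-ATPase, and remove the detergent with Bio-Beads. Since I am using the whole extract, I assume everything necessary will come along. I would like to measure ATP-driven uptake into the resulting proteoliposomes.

Even an extract of active membranes needs one addition. MPIase, a glycolipid thought to recruit Tat precursors, carries over poorly into proteoliposomes, leaving them essentially inactive. You can keep your detergent.

Get MPIase purified from E. coli, and prepare phospholipid liposomes containing it and dioleoylglycerol, each at 25% of phospholipid. Reconstitute your extract as planned, then add one part of these liposomes to four parts proteoliposomes, measured by phospholipid. Three rounds of freezing, thawing and sonication, followed by 0.4 µm extrusion, leave about 5% of each.

Allow uptake for 45 minutes at 37°C with ATP, magnesium and an ATP-regenerating system, then treat with proteinase K. Divide surviving substrate by input, adjusting for loading. Include the full-length band, because the signal peptide may stay attached.

Run a parallel fusion with dioleoylglycerol alone, since support for this requirement is limited to one laboratory. Also confirm that protection needs TatABC, F0F1 and the twin arginines, and disappears with protonophore or detergent. Expect modest uptake, similar to that of inverted vesicles.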